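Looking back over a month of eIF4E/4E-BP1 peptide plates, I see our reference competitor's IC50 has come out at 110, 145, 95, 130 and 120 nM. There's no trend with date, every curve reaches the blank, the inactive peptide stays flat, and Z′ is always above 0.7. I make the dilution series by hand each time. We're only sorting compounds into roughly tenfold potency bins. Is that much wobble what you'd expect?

Yes, that is normal, and good for hand-made dilutions over a month. Your values average 120 nM with a standard deviation of 19 nM, a CV of about 16%, and the highest is only 1.5 times the lowest. Biochemical IC50s that repeat within twofold are generally considered well behaved. With no drift, complete inhibition, a flat negative control and Z′ above 0.7, there is nothing to troubleshoot.

Small pipetting errors carried through a serial dilution, together with ordinary fitting uncertainty, can easily account for that spread. On a log scale your standard deviation is about 0.07, while each potency bin is a whole unit wide, so automating the dilutions or adding replicates would rarely change a decision.

I'd keep the protocol as it is, run the reference on every plate, and plot its IC50 on a running log-scale chart. A practical acceptance window is twofold either side of the current average, or 60 to 240 nM, together with Z′ above 0.5. Once you have about twenty runs, you can set limits from the mean and three standard deviations of the log values. Repeat a plate that falls outside the window, and check the stocks if you see a sustained move in one direction. Single-use aliquots of the reference, and one side-by-side run whenever you change protein or detection reagent lots, will keep that record comparable.

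The wobble only matters for compounds near a bin boundary. A result of 900 nM against a 1 µM cutoff could fall on either side next time, so mark anything within about 1.5-fold of a cutoff as borderline. If its placement affects what you do next, repeat it from a fresh dilution and use the geometric mean. For the rest, one good curve is enough for binning, and you can use this month's results as they stand.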